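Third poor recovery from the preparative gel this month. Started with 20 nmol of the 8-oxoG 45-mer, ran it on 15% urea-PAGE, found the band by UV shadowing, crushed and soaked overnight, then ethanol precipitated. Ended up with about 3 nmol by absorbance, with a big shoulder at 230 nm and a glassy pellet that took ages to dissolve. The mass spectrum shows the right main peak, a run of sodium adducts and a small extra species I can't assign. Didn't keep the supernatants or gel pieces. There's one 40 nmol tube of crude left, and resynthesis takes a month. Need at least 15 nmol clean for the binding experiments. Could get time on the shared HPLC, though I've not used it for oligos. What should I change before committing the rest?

I'd change the elution and replace the precipitation with a C18 cartridge, then test on 5 nmol. The glassy pellet, 230 nm shoulder and sodium adducts suggest salt and gel carryover, while the missing oligo probably stayed in the gel or supernatant. You need about 40% recovery, which is tight for PAGE, so check the crude first. If it's only half full length, reorder now.

Crush the slice finely, freeze and thaw it, and rotate overnight at room temperature in at least three volumes of 0.3 M sodium acetate, 1 mM EDTA, near pH 7. Elute twice more for a couple of hours each and filter. Load onto C18 conditioned with acetonitrile and then 0.1 M TEAA, wash with 25 mM ammonium acetate and water, and elute in 50% acetonitrile. Keep everything and follow A260 at each step. Low eluate readings point to extraction, and a drop afterwards points to cleanup.

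The extra species could be further oxidized 8-oxoG, particularly at +16 or −10 Da, whereas +38 suggests potassium. Compare with the crude's spectrum to see whether purification creates it. Avoid prolonged heating, and shadow only a narrow edge of the band, with the rest under foil, since 254 nm light damages DNA.

If the pilot gives under about 45%, move to HPLC with help from a regular user. Anion exchange usually recovers more than a gel, though separating n−1 is harder at this length. Try a 20 to 30 minute gradient from 0.2 to 0.8 M NaCl in 20 mM Tris, pH 8, then make it shallower around your peak. If only C18 is available, start with 5 to 20% acetonitrile in 0.1 M TEAA. Practice on an unmodified oligo, check fractions by gel, and desalt the pool.

Whichever works, purify the remainder in two batches. Your existing 3 nmol can count toward the total if it looks clean after desalting.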